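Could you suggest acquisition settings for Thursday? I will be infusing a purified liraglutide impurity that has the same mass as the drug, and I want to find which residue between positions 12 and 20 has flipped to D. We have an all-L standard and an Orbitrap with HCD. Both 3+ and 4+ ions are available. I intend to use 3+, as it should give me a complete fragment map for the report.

Isolate 4+ instead. Liraglutide's 3+ ion gives that complete map without revealing the site, while 4+ marks central D-residues through gains in nearby doubly charged y ions.

Start at 20% normalised collision energy and tune within 15–30% for contrast with your standard. Take 20 spectra of each, normalise to summed matched fragments, subtract the standard and apply a t-test. A gain in doubly charged y(n) suggests residue 31 − n or the preceding one. A flat result excludes nothing. Since that offset is unproven for unknowns, confirm both candidates with synthetic epimers before reporting.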